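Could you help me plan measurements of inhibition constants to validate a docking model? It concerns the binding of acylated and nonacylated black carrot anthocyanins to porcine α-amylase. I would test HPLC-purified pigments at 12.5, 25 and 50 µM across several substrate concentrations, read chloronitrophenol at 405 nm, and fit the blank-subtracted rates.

A quick fit could label real inhibitors as nonbinders and make you reject a sound model. Several purified black carrot pigments give control-level or higher optical rates, though at least one of these inhibits calorimetrically at 100 µM. If an optical artifact is responsible, adding substrate concentrations will just give you more distorted rates.

Verify your stock concentrations first. Experience differs from lab to lab, so compare pH-matched 0–35 µM chloronitrophenol curves with and without each isolate at its working doses.

Regardless of those slopes, take every isolate that fails to lower the rate to single-injection calorimetry. Use about 1 mM substrate at 37 °C, with and without 100 µM pigment, inject enzyme to about 5 nM, and wait for baseline. Inhibitors reduce the starting power and extend the reaction. Include cyanidin-3-glucoside and the remaining isolates under identical conditions, without presuming that acylated forms will be stronger.

This produces a single-dose ranking, whereas constants need a separate concentration series. Compare the model with that ranking for now, and reserve full kinetics for the confirmed inhibitors.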